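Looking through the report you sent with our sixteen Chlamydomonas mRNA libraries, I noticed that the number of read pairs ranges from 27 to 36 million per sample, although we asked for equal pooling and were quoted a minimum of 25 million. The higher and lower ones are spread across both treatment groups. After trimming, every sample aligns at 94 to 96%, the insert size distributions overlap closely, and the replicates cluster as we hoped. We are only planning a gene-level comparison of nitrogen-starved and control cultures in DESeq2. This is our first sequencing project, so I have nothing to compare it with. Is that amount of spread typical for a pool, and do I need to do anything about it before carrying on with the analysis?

Yes, that spread is typical, and you don't need to do anything about it. A range of 27 to 36 million is only about 15% either side of the midpoint, which is a well-balanced pool. Small differences in library quantification, pipetting and clustering on the flow cell always leave some unevenness, and every sample exceeds the quoted minimum.

DESeq2 corrects for depth automatically through its size factors and routinely handles much larger differences. Give it the raw gene counts from all sixteen libraries, without downsampling or converting to TPM. If you quantified with Salmon or kallisto, bring the results in through tximport.

Your alignment rates, matching insert sizes and replicate clustering all point to a good dataset, so carry on. Set the control as the reference level, so that positive fold changes mean higher expression under nitrogen starvation.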